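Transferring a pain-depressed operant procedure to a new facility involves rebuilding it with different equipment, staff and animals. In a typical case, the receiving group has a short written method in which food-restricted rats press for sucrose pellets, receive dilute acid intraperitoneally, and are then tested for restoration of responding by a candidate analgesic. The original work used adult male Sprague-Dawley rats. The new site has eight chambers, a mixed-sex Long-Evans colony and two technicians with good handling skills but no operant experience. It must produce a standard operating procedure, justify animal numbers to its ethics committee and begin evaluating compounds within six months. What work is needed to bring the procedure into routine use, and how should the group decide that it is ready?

Treat this as a small revalidation, because the original acid concentration may not transfer across strain and sex. The procedure is ready when baselines, acid suppression and reference-drug rescue reproduce with both technicians.

1. In month one, obtain the originators' program, raw data and a session video, and arrange hands-on training. Submit a staged ethics application covering the pilot, food restriction, maximum acid exposures and humane endpoints. Check every lever and dispenser.

2. In month two, train about twelve rats per sex, which allows for attrition and fills three daily runs. Maintain 85 to 90% of free-feeding weight, allowing for growth, and feed after sessions. Offer pellets in the home cage first, then progress from magazine training through fixed ratio 1 to the original schedule, or fixed ratio 5 to 10 in 30-minute sessions if unspecified. Keep chambers and times constant and habituate to injections.

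3. In month three, compare saline with 0.56%, 1.0% and 1.8% lactic acid at 1 mL/kg, testing weekly in ascending order. Even with matching baselines, females may need weaker acid, and a strong concentration suited to males could suppress them for weeks. This may not hold for Long-Evans rats working for food, so check each sex's response and recovery before stepping up. Select the lowest concentration producing about 50 to 70% suppression in each sex, and analyze the sexes separately if these differ. Record five-minute bins so that recovery doesn't hide the effect.

4. In month four, test vehicle and ketoprofen at about 0.3 and 1 mg/kg, blinded and counterbalanced. Include drug-only sessions and a negative control such as diazepam, which checks whether increased appetite can mimic analgesia.

5. In month five, replicate in fresh rats trained during month four, following the draft procedure unaided. Reserve month six for corrections and the first compound.

Base animal numbers on the pilot's within-rat differences. Detecting a paired difference of one standard deviation with 80% power at a two-sided 5% level takes ten rats, while multiple doses or sex comparisons need more.

Fix acceptance criteria beforehand. I would require three baseline sessions within 20% of their mean, at least 50% suppression, recovery to the original baseline before the next test, and reversal of at least half the deficit by ketoprofen but not the negative control, in both sexes. If suppression drifts with repetition, use fewer exposures or separate groups.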